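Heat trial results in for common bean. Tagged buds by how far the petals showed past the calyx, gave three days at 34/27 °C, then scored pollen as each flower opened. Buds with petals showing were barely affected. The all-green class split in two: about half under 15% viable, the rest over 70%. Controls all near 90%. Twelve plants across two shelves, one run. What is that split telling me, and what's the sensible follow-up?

Most likely your all-green class spans two or more developmental stages, because petals stay hidden for days while the anthers keep developing. Bean pollen is especially heat sensitive around meiosis and early microspore development, so the damaged buds were probably in that window. The survivors were probably older, though very young buds might also escape.

First, plot viability against days from treatment to opening, marking plant and shelf. A stage effect should give a trough, probably in flowers opening a week or so after heating, with good and bad flowers on the same plant. A split by shelf suggests uneven heating, while a split by plant suggests water stress or genetic variation.

Then repeat with green buds measured to the nearest half millimetre, rotating plants and logging temperature on each shelf. Squash anthers from matching buds in acetocarmine as heating starts, so you can translate length into anther stage.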